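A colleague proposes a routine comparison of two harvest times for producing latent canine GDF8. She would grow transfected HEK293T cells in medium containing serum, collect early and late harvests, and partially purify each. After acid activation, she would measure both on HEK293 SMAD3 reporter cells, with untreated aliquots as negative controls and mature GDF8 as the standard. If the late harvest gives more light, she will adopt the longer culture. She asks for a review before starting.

The plan needs an acid-treated empty-vector control for each harvest. With serum-free HEK293T cultures, partially purified medium turns on this reporter after acid even though no ligand was transfected. Untreated aliquots do not reveal it. That finding may or may not extend to cultures with serum, but if it does, a brighter late harvest could reflect extra background instead of extra GDF8.

I would ask her to collect empty-vector medium at both times and purify it exactly like the samples, keeping the same fractions and volumes. She should take these mocks and a buffer blank to pH 2.5 with HCl for an hour and neutralize with NaOH. They go onto the cells at the samples' working dilutions, next to untreated mocks, for 18–24 hours.

Should everything remain at baseline, her original analysis stands. Should the blank light up, she must fix the neutralization or exchange the buffer and rerun. Should only treated mocks respond, she should test them and the activated samples with and without 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Provided it silences a similar dose of pure mature GDF8, this tells her whether most of each signal is specific.

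For numerical yields, the first thing to try is converting readings to concentrations with her standard and computing (concentration without GASP1 − concentration with GASP1) × dilution factor. That calculation is unproven, so she should rely on it only if different dilutions agree and she recovers standard added to activated mock.

The alternative is the protease TLL2, which activates GDF8 from serum-free preparations without raising the background, although not necessarily to completion. She would transfect the reporters with 50 ng of TLL2 plasmid per well in 96-well format and add latent material 24 hours later, with mock, GASP1 and no-TLL2 controls. I recommend that switch if background could decide which harvest wins. Otherwise, she should proceed with acid.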